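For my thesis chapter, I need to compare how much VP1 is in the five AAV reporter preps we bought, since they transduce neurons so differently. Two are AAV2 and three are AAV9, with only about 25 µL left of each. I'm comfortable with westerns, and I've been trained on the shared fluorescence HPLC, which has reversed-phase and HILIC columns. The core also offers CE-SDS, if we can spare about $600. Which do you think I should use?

I'd use HILIC on the fluorescence HPLC, provided the column is a wide-pore amide of about 300 Å. You're already trained, it takes only a few microlitres, and it can show differences too small for a western. Reversed phase often leaves VP1 and VP2 overlapping.

Check the titres first. Around 1e13 vg/mL should be comfortable, while 1e12 may be marginal for VP1. Start with 0.1% difluoroacetic acid or TFA in both solvents, 25 °C and 0.2 mL/min on a 2.1 mm column. Load at 85% acetonitrile, step to 72%, then run to 58% over 25 minutes, with excitation at 280 nm and emission at 350 nm. Inject about 1 µL, since more water distorts the peaks. Put just 6 to 8 µL in a low-volume insert, and work out the gradient on spare AAV or your strongest prep.

Keep the column cool for AAV2, at least with difluoroacetic acid, because heat makes VP1 overlap VP2 and read low even when replicates agree. The best temperature may differ for AAV9 or with TFA, so judge by the valley between those two peaks.

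The usual order is VP3, VP1, then VP2, but confirm it for each serotype, for example by blotting collected peaks. Run each prep in triplicate and report VP1 as a percentage of total VP, dividing each area by that protein's tryptophan count for approximate molar proportions.

If the column is unsuitable or the small peaks won't separate after a day or two, spend the $600 on CE-SDS. Ask whether the core has fluorescence detection, because UV may need more material than you have. For very dilute preps, a western with the B1 antibody detects all three VPs of both serotypes and should reveal twofold differences if you load a dilution series.

For the chapter, compare within each serotype, since AAV2 and AAV9 use different receptors and will behave differently in neurons whatever their VP1 content. With two and three preps, any link will only be suggestive. Check that the promoters and genome formats match, and save 2 µL of each to retitre side by side by qPCR or ddPCR. Supplier titres can disagree severalfold, which alone could explain your transduction differences.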